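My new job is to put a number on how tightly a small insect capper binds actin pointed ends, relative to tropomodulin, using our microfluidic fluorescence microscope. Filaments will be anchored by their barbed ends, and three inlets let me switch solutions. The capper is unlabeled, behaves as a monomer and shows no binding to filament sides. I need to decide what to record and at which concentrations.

The obvious worry is that protein bound along the shaft would masquerade as a cap, but this one doesn't bind there.

Less obviously, I'll be inferring binding from an effect on a rate, and I have two opposing rates to choose from. A molecule's ability to prevent building needn't equal its ability to prevent dismantling. Whenever those differ, the supposed affinity depends on which way the experimenter drives the system.

My inlets make that choice. If I flow only buffer and capper, I'll see shortening, and might report weak binding for a powerful growth inhibitor. In bulk assays, one family of cappers blocks addition at concentrations some 100 to 250 times below those that slow loss, which overturns their ranking against tropomodulin. Perhaps they obstruct monomers without securing the terminal subunits, or prefer the nucleotide state of growing ends, but neither is established. For an insect protein under flow, it's a suspicion to test.

I'll therefore record growth first, flowing 2 µM monomer with capper from a few nanomolar up through micromolar, until the midpoint is bracketed. Shortening in actin-free buffer gets a separate series, reaching tens of micromolar if necessary. Tropomodulin goes through both. I'll normalize each series to its capper-free rate and fit r = 1 − A·c/(K + c), with c the concentration, A the maximal inhibition and K the midpoint. Only the growth K will be labeled an apparent dissociation constant, pending direct binding measurements.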